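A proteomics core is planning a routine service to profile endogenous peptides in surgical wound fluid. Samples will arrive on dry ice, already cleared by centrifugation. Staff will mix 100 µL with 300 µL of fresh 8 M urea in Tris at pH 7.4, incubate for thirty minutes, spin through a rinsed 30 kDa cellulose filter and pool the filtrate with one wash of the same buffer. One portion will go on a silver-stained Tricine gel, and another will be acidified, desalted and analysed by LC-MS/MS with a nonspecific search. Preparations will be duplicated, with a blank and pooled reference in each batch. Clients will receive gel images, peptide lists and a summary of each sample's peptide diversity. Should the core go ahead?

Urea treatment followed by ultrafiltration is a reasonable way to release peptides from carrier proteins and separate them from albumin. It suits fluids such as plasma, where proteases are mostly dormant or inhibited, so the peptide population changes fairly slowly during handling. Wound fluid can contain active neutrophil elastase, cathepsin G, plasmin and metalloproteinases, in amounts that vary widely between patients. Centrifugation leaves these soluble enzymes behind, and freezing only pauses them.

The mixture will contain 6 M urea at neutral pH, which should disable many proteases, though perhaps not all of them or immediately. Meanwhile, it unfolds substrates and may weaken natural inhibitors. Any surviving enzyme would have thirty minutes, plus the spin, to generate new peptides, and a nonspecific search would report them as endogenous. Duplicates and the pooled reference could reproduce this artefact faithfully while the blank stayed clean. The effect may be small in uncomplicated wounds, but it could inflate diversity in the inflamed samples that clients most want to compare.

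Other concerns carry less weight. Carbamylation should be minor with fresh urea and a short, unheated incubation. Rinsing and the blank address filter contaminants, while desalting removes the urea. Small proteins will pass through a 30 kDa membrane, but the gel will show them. Recovery needs a closer look, however, because clients will read the results as diversity. Would anything in this plan show that many peptides never crossed the filter? Duplicates and the reference would share the same loss, and acidifying the filtrate cannot retrieve what stayed behind.

One would expect 6 M urea to be enough, and it took experimental testing to suggest otherwise. Urea alone tends to give sparse gels and fewer identifications than urea with RapiGest or trifluoroacetic acid added before filtration. Reduced binding to proteins or the membrane is a suggested cause, and the evidence is thin enough to need checking locally.

The core should not launch as written. It should split several fluids and extract them with urea alone, with 0.05% RapiGest added, and with 0.1% trifluoroacetic acid added, comparing gels and unique peptide counts. Protease inhibitors should be present in every arm from thawing, so that digestion is less likely to pass for recovery. The service should adopt whichever extraction reproducibly recovers most.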